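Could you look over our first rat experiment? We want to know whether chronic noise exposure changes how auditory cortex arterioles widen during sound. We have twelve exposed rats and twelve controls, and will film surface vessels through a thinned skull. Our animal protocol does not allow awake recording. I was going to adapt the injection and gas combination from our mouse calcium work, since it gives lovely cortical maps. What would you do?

Check whether that injection contains chlorprothixene, and drop it if so. In mice it can leave wide-field calcium maps looking healthy while arterioles scarcely move. Adding gas may not remove that effect, and flat controls would conceal any damage from noise exposure.

Pilot isoflurane alone. In mice, about 1% gives delayed but intact or stronger dilation, with weakening reported beyond roughly 1.5%. The evidence is slim, results differ among labs, and rats may behave differently. Agree on adequate anaesthetic depth with your vet, and treat 1% as a starting point for imaging after surgery.

In a few unexposed rats, wait for steady resting diameters, then alternate silence with 2 seconds of white noise at 80 dB. Proceed only if sound produces clearly greater widening than silence. Weak responses in enlarged vessels suggest too much gas.

Use those traces to choose your peak window and trial interval. Then keep anaesthesia identical across groups, match artery sizes, and express the trial-averaged peak increase as a percentage of baseline diameter. Report resting widths and response timing too.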